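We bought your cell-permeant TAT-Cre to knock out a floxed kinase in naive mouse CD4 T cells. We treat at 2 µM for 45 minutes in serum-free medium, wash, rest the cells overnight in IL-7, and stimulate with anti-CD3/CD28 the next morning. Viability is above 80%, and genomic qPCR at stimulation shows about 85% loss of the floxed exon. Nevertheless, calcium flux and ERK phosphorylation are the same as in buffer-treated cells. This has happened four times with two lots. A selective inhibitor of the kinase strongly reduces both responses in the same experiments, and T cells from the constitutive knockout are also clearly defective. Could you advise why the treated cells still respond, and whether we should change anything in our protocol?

The most likely explanation is that your cells have lost the exon but still contain the kinase. Resting naive T cells do not dilute existing protein by division, and many kinases persist for days. Your deletion and viability are good, so we would keep the TAT-Cre treatment and lengthen the rest.

- Culture the cells at 1 to 2 million per mL in 5 to 10 ng/mL IL-7, refreshing it every two to three days.
- Measure the kinase by blot or intracellular flow on days 1, 3, 5 and 7, using constitutive knockout cells to define background.
- Stimulate once protein loss plateaus, ideally at 80% or more. Rest buffer-treated cells and TAT-Cre-treated wild-type cells equally long, since culture affects responsiveness.

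Undeleted cells may also contribute, as 85% exon loss leaves 15 to 30% of cells with an intact allele. Reading calcium and phospho-ERK by flow will distinguish a responding minority from residual activity throughout the population. Titrate anti-CD3 too, because strong stimulation can mask partial depletion.

If the protein persists after a week, activate the treated cells, expand them in IL-2 for four or five days, then rest and restimulate. Division will dilute the kinase, although the cells will no longer be naive. If naive status is essential, use tamoxifen-inducible deletion in vivo and isolate cells two to three weeks later.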